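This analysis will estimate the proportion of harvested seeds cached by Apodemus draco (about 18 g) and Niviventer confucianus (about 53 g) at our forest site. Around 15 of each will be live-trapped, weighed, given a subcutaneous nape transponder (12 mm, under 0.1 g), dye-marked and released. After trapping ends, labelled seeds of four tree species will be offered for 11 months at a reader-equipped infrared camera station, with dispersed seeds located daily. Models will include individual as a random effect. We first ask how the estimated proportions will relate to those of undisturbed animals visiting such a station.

I am comparing animals that have been trapped, marked and implanted with otherwise similar visitors to the same kind of station. The seed labels, camera and concentrated food supply are common to both, so the difference that matters is the capture and tagging.

I first wonder whether the transponder changes the cost of carrying a seed away. That error would not necessarily cancel in a proportion, since a burdened animal might eat more on the spot and cache less. Nor would it cancel between species, because the same tag is relatively three times heavier for Apodemus. But under 0.1 g is less than about 0.6% of an 18 g mouse and 0.2% of a 53 g rat. Loads generally become a concern at several percent of body mass, and this one is smaller than ordinary changes in gut contents. A 12 mm implant under the loose nape skin also leaves the jaws and limbs free. Soreness and handling stress should last days, whereas seeds are offered after trapping ends and for 11 months. To shift the estimates materially, the effect would have to persist through much of that period, which seems unlikely.

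I also wonder whether trappable animals are bolder and cache differently. They might differ somewhat from the whole forest population, but my comparison is with animals willing to visit a seed station, and entering a baited trap selects for much the same tendency. A meaningful bias would require a sizeable group of trap-shy station visitors with very different caching habits, and nothing here suggests one. The individual random effect also helps to keep a few prolific visitors from dominating the estimates.

I therefore expect the estimated proportions cached to be close to those of undisturbed animals visiting such a station, for both species. Any tagging bias should be small beside the variation among individuals, seed species and seasons, and I would apply no correction for it.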